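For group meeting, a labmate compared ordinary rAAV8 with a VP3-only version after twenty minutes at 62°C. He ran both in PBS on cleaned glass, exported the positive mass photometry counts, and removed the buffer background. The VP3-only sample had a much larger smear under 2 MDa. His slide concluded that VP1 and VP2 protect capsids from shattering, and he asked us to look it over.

Restore the negative masses and compare unbinding first, including each variant's unheated control. In mirrored capsid windows, divide departures by arrivals plus departures. If the smears on both sides of zero track that fraction, suspect a surface artifact, which buffer subtraction cannot remove. Heated ordinary capsids stick to glass and lose this background, whereas VP3-only capsids keep leaving and retain it. That alone could explain his slide. He should claim fragmentation only if sedimentation velocity on the same samples reveals fragments trailing the capsids.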